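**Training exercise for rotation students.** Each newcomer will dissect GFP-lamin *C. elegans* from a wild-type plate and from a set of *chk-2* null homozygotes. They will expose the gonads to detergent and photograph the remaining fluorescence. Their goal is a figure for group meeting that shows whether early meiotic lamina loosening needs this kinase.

1. Extract both genotypes side by side, so handling cannot explain a difference. Allow 5 min in PBS with 0.5% Triton X-100, then 10 min in 2% formaldehyde, and photograph within 24 h.
2. Calculate 100 × transition-zone rim intensity/mitotic rim intensity, which corrects for each gonad's brightness.
3. Read the result directly. Rim-to-interior ratios from unextracted gonads matter when a partial phosphorylation defect might wash out normally. Complete CHK-2 loss blocks washout itself, so build the figure from the extraction data.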